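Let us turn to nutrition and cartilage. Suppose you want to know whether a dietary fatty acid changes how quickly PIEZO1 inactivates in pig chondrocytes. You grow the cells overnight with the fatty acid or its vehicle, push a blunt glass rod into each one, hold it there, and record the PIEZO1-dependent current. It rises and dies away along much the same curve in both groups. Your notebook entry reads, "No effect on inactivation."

Now think about what the cell feels. The rod stays still, but the cell yields, and the force drains away. Channels can close simply because they are no longer being pushed hard enough. We call that deactivation, and it could give you matching curves even if the treatment had greatly weakened inactivation.

So a negative result sends you to pressure clamp, and next time you should start there. Take cell-attached patches from both groups in high potassium, holding at −60 mV. Step the suction for 500 ms at a time, up to about −80 mmHg, with rests between steps. At three pressures near saturation, divide the peak by the final current and average. A smaller ratio suggests weaker inactivation.

Since patches also adapt, ask whether the channels can reopen. Compare a rested −60 mmHg response with one immediately after half a second at −20 mmHg. Inactivated channels stay unavailable, whereas deactivated ones respond.

Write "no effect" only if both tests match vehicle. This explanation is inferred, and laboratories disagree, so compare both stimuli in your own chondrocytes.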